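Can a protein look scarce when there is plenty of it? Take ApoE, which carries lipids. On blots, one antibody reads it poorly when it bears sialic acid sugars, possibly because they cover the binding site. Secreted ApoE can carry more of them than cellular ApoE, so the medium looks poorer than it is. An antibody reports only what it can touch, and that can vary from place to place.

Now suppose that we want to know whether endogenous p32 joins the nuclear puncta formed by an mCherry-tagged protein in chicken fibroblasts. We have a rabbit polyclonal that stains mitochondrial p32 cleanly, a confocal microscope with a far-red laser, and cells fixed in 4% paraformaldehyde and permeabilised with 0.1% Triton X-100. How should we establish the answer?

Notice that our probe has proved itself in one environment and will be questioned about another. If the second conceals the target, presence reads as absence. Mitochondria are our cellular ApoE, and puncta our secreted form, so we risk dismissing real recruitment.

Indeed, a p32 antibody can stain mitochondria, nucleoplasm and even cytoplasmic clumps while missing puncta that contain p32. Staining mCherry wouldn't protect us, since that shows only that an antibody can get in. And whereas an enzyme strips ApoE's sugars, here we don't know the obstacle.

So build puncta whose contents you know. Remove roughly the first 75 residues of p32, which send it to mitochondria, and put GFP at the N-terminus. Express this with the marker, and stain with the same antibody and a far-red secondary. If far-red follows green into the puncta, negative endogenous staining means no detectable enrichment. If it finds only the diffuse fusion, report recruitment as undetermined.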